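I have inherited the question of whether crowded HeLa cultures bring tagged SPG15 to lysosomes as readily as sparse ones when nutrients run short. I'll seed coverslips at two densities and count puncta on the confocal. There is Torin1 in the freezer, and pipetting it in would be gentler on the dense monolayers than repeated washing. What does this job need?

It needs the washes. Although both treatments lower mTORC1 activity, starvation recruits SPG15 to lysosomes in these cells, and Torin1 pushes it below the fed level. With the drug alone, I'd be comparing how the two densities lose the protein.

At each density I'll run fed coverslips, coverslips given 250 nM Torin1, and coverslips washed three times into PBS with calcium and magnesium, all for 1 h at 37°C. I'll co-stain mTOR and SPG15, count puncta at one threshold, and judge crowding by the starved-minus-fed difference, with Torin1 plotted separately.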